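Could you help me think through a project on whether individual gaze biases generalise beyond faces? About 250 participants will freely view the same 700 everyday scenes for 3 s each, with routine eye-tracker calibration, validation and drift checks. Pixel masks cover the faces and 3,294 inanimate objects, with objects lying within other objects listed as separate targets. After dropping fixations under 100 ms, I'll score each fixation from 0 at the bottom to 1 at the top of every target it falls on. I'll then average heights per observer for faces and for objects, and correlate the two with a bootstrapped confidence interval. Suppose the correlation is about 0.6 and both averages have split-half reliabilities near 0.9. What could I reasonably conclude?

I picture a participant passing the drift check, seeing a scene and making perhaps eight or nine fixations. One lands on a label near the bottom of a bottle, scoring high on the label and low on the bottle. That counts one look twice, but everyone meets the same masks, and looking higher raises both scores. Nesting should mostly reweight fixations and add a common shift or some noise. To create a correlation of 0.6, it would need to drive much of the variation between people in step with their face scores. Objects overlapping faces, such as glasses, could do that directly, but they are probably a small share of 3,294 targets.

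As the session goes on, my participant settles, tires and shifts slightly. A vertical tracking error would move both scores together, and a few tenths of a degree matters on small targets. However, validation and drift checks limit large errors, and those that vary between calibrations partly cancel. To explain everything, the remaining personal offset would have to supply roughly 60% of the variance in both averages. Some inflation seems more plausible than that, and I can gauge it from the signed drift-check errors and from large targets, where offsets matter least.

I would conclude that people who look higher on faces also tend to look higher on objects, supporting a gaze bias that extends beyond faces. The measures share about 36% of their variance, and the 95% interval for the correlation should be roughly 0.51–0.67 when resampling observers. Correcting for reliability gives about 0.67, leaving room for category-specific preferences too. I'd expect excluding overlapping masks to change little. The result would not tell me whether the habit originated with faces or whether it persists across days.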